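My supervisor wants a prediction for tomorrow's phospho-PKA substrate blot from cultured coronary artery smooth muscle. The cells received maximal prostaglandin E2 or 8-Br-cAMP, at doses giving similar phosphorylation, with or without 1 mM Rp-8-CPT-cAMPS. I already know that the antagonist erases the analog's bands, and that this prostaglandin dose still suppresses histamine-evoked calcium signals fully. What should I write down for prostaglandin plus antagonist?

I should predict a partial loss, with bands above basal but below prostaglandin alone. Intact calcium suppression tempts me to say that nothing changes, yet one saturated pocket of PKA could sustain that function while phosphorylation falls elsewhere. The blot adds all those pools together, so it needs its own estimate of reserve. Tomorrow I will measure the loss as 1 − (basal-subtracted signal with antagonist)/(basal-subtracted signal without it). Evidence for the exact size is thin, so I will repeat the measurement in independent cultures.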